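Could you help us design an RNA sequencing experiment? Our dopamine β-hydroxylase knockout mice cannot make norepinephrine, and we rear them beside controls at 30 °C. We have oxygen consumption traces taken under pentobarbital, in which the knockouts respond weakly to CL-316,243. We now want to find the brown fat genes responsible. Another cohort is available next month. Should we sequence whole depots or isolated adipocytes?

Those traces arise from both fat's oxygen demand and cardiopulmonary delivery. Without norepinephrine, anesthesia may restrict delivery, making healthy fat look defective. That mechanism is unproven, so verify the deficit before sequencing.

Record the next cohort awake at 33 °C. Acclimate for 90 minutes, inject saline to gauge handling, let expenditure settle, then give CL (1 mg/kg subcutaneously). Compare rises above baseline over roughly 40–180 minutes, accounting for mass, sex, and activity. Also measure CL-stimulated respiration in freshly digested brown fat. If respiration, depot mass, and thermogenic proteins are normal, investigate outside the fat.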